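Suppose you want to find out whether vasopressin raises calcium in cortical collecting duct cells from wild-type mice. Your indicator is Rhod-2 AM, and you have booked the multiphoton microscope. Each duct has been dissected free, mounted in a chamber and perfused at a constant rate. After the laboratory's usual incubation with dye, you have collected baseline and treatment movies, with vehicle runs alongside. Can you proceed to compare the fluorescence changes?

Yes, you can. Loading becomes a problem in the intact kidney, where dye injected beneath the capsule labels proximal tubules but barely marks collecting ducts, probably because it reaches them poorly. That preparation calls for micropuncture. Your ducts have been dissected free, so the solution touches them directly, and ordinary incubation loads them efficiently. Keep your protocol. Make the routine check for cytoplasmic staining, subtract background, and divide by resting fluorescence. Then compare the change from baseline under vasopressin with the change under vehicle, counting each mouse once.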